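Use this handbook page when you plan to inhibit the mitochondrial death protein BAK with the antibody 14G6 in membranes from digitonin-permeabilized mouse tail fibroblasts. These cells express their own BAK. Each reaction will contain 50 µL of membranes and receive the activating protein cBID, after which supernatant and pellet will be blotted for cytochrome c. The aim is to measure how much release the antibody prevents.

1. Add 14G6 first, so it meets resting BAK. Start with 5 µg for 30 minutes, values carried over from the ice method.
2. Hold this pre-incubation at 30 °C. Mouse BAK in fibroblast membranes needs warmth for efficient blocking, and ice, which suits human BAK, understates the effect.
3. Warm controls lacking antibody, cBID or both alongside, to reveal release caused by warming. Shorten the step if that occurs.
4. Add cBID and assay the tubes together. Report inhibition against the warmed cBID-only control, since it shares their temperature history.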